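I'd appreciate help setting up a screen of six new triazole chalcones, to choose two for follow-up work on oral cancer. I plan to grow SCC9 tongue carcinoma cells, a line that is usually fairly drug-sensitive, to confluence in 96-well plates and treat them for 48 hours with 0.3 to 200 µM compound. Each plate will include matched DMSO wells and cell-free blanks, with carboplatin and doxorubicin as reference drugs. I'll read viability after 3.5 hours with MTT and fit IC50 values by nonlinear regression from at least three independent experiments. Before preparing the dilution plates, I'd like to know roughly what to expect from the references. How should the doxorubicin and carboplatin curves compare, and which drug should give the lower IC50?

I picture an SCC9 cell in a confluent well, crowded and dividing more slowly than it did after seeding. Doxorubicin enters within minutes to hours, accumulates in its nucleus, intercalates into DNA and traps topoisomerase II. Carboplatin enters less readily and sheds its chelating ligand very slowly, so DNA adducts build up gradually while the cell repairs some of them. By 48 hours, a cell given a few micromolar doxorubicin may be dying, whereas one given the same carboplatin concentration will probably reduce MTT almost normally throughout the 3.5 hour incubation.

I wonder whether crowding could change that order. Slower cycling protects against both drugs, and confluent controls have little room to grow, so growth arrest alone will barely register. However, confluence would have to cost doxorubicin tens of times more potency than it costs carboplatin. I expect both curves to shift right while staying well apart.

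I also consider whether this line's sensitivity could flatter the compounds. It could lower absolute IC50 values or reorder closely matched chalcones, so the two hits deserve a second oral cancer line during follow-up. But general sensitivity would affect both references, and it is very unlikely to close a gap rooted in such different chemistry.

I therefore expect doxorubicin to give clearly the lower IC50, roughly 0.5 to 5 µM, against roughly 100 to several hundred µM for carboplatin. Doxorubicin should drop early in your series and reach low viability, while carboplatin should stay near control values until the highest doses and may not cross 50%. In that case, I would report its IC50 as above 200 µM rather than extrapolate. For the dilution plates, I would extend doxorubicin down to about 0.01 µM to define its upper plateau, and take carboplatin up to about 1 mM from a fresh aqueous stock if you need a fitted value.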